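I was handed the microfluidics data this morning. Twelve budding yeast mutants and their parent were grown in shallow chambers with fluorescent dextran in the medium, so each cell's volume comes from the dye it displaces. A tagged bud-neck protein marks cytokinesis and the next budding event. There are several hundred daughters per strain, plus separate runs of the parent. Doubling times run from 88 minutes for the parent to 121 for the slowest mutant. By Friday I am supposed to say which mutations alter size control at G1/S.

With volumes this good, my instinct is to compare how much each daughter adds. But log gain is μT, specific growth rate times G1 duration, and my strains differ in μ. Daughters born the same size take about the same time over G1 at doubling times of 86–124 minutes. My slowest mutant should therefore fall roughly a quarter short in log gain with entirely normal control. I would call it an inhibitor mutant, or miss a real delay. Better volume measurements cannot fix that, so the neck marker's timestamps must supply the score.

First I'll select daughters born 100 minutes or more before acquisition stopped, to avoid favoring short G1 phases. I need at least 100 per strain.

Small newborns wait longer anyway, so I can't just compare overall medians. For each mutant I'll intersect its central 80% of birth volumes with the parent's and slice that span into ten bins of the same width. I'll take mutant median duration minus parent median duration in each bin, and the average will be my score in minutes.

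Next I'll do a rank-sum test per bin and pool the P values by Fisher's method, provisionally accepting anything below 0.001. Some of those calls could still be false, so I'll treat the separate parent runs as mock mutants to estimate false positives and fix a minimum effect. Confirmation will take 300 daughters.

A positive score suggests the normal gene promotes G1/S, and a negative score suggests it restrains it, assuming these mutations reduce function. Shortenings may be only around ten minutes.

Only then will I consult size-matched gain. Less gain with unchanged timing means impaired growth. A shorter G1 without less gain is probably noise.

I'm assuming genetic slowing behaves like nutritional slowing, so I'll request parent runs in these chambers on carbon sources covering our rates and see whether the curves of duration against birth size overlap. My report should also say that the neck marker reports budding, which can shift without commitment shifting.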